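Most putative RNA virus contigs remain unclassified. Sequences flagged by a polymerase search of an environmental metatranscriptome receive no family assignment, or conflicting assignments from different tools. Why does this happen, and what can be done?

Usually the viruses belong to lineages for which no family has been established, since environmental diversity far exceeds formal taxonomy. Short contigs are the next most common cause, because a partial polymerase carries little phylogenetic signal. Conflicts mostly arise when tools use different taxonomy releases or transfer the name of a distant best hit. Some candidates are also false positives, particularly reverse transcriptases (RTs). The alignments behind Pfam's PF05919 and PF00680 have included RT relatives, so stricter E-values may not remove them.

To separate these, check each sequence for polymerase motifs A, B and C with Palmscan, and search it against nr. A complete domain with only distant viral matches suggests novelty. A truncated domain calls for reassembly or contig extension, while a stronger match to a retroelement or characterized cellular protein argues for removal. Uncharacterized matches may themselves be viral. If you used either Pfam profile, build a tree from its source alignment. If it contains both viral polymerase and RT groups, build a profile from each and keep hits scoring clearly higher against the viral one. Convert all assignments to one ICTV release, as some conflicts are simply renamed taxa.

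For the remainder, group sequences by phylum or order, align each group with references using MAFFT, and build trees in IQ-TREE. Include environmental sequences from resources such as RVMT, which often supply closer relatives. Assign a family only when the sequence falls inside it with good support, such as an ultrafast bootstrap of at least 95.

Otherwise, report the lowest well-supported rank. Clustering at 90% polymerase amino acid identity lets you keep unclassified sequences in diversity and abundance analyses.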